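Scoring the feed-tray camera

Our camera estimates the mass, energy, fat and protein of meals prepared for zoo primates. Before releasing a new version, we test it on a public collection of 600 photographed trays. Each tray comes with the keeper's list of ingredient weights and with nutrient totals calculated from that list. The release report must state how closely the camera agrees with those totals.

1. Before opening predictions, tabulate quartiles, standard deviation and extremes for every target in each split. Published records can contain impossible meals, and direct scoring blames the camera for them. Skew alone is normal.
2. Compare every ingredient with its usual ration, and confirm that the weights add up to the tray total. A believable total can conceal a peanut entry that inflates fat and energy.
3. Examine photographs of flagged trays. Amend a weight only on independent evidence, such as an unmistakable decimal slip, then recalculate mass and all nutrients. Retain real large meals, omit irreparable records from the corrected set, and log each decision so others can check it.
4. Score identical predictions against both label sets. With d as prediction minus reference, mean absolute error (MAE) is mean(|d|), and agreement limits are mean(d) ± 1.96 × SD(d). Percentage error is 100 × MAE divided by that set's reference mean.
5. Report both, with counts of amendments and exclusions. Original labels allow comparison with published scores. Corrected labels better reflect accuracy, because a few gross mistakes can widen the limits severalfold.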